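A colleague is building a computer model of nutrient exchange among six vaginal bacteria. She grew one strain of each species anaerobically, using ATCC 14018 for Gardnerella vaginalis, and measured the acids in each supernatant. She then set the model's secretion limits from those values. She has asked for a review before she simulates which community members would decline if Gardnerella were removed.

Revisit the Gardnerella input before simulating anything. ATCC 14018, although the type strain, has a premature stop codon in its pyruvate formate-lyase gene and secretes no detectable formate. Other Gardnerella release formate, which an Eggerthella-like vaginal anaerobe consumes, so her model could miss a feeding link. She should substitute a producer such as UPII 315-A, check that its fermentation genes are intact, and reset the limits from triplicate 48-hour cultures minus uninoculated medium. The other five representatives also need their pathways verified in the exact strains used, whatever their type status.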